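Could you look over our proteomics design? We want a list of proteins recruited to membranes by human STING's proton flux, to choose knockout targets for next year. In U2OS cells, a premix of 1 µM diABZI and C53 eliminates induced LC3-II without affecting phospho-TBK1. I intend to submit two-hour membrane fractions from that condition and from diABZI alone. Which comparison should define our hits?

Define hits against a new condition, with C53 added after STING reaches the Golgi. Your premix can strand STING in pre-Golgi puncta that still signal through TBK1. Proteins that merely accompany STING onto later vesicles would then look channel-dependent, and you could spend next year knocking them out. Evidence for this stranding varies between groups, so image your premix condition too.

Before booking the instrument, stain STING, GM130 and LC3 at half-hour intervals through two hours of diABZI. Calculate Golgi STING intensity over whole-cell STING intensity, and pick its maximum before LC3 puncta emerge. Expect roughly 60 minutes.

Spike in C53 then, keep it present, and harvest at 120 minutes. Much later dosing would miss LC3 that is already lipidated. Prepare vehicle, diABZI-only, C53-only and premix fractions alongside.

Submit samples only after confocal imaging of sister cultures shows STING passing through and beyond the Golgi, with lyso-pHluorin puncta suppressed. Rank proteins that diABZI recruits and delayed C53 reduces. Flag those lost only with the premix as possibly trafficking-dependent. Even your best hits remain candidates, since C53 may have other actions.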